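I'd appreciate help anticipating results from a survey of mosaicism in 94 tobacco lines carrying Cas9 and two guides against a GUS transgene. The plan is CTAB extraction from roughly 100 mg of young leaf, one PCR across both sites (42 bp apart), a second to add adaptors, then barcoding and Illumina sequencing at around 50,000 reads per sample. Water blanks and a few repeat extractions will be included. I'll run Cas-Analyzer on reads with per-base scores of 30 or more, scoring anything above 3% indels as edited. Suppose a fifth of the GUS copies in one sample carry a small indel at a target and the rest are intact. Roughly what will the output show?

The output should show roughly 20% indel reads at that target and about 80% wild-type reads, so the sample will be scored as edited, well clear of your 3% threshold. If all 50,000 reads were usable, about 10,000 would carry the indel. Quality filtering will reduce both counts while leaving the proportion much the same.

The read fraction follows the template fraction because edited and intact copies are amplified together by the same primers. A typical input of 50 to 100 ng of tobacco DNA represents roughly 5,000 to 10,000 cells, which is plenty to sample an allele present in a fifth of the copies. With thousands of templates and thousands of retained reads, sampling error is around a percentage point or less.

The main thing to weigh is whether successive PCRs could favour the edited molecules. That would require a real difference in amplification efficiency, as when a large deletion shortens the product substantially. An indel of a few bases barely changes its length or composition and leaves the primer sites intact, so any shift should be a few percentage points at most. To fall below 3%, the edited allele would have to be under-recovered about eightfold relative to the intact one, and nothing here would do that.

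When you analyse each guide's site, the alignments will show the insertion or deletion at or near the affected cut, about 3 bp upstream of its PAM, with the other site at background and the sequence between them retained. A single early editing event will give one dominant mutant sequence, whereas several independent events will give a set of indels that together account for about 20% of the reads.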